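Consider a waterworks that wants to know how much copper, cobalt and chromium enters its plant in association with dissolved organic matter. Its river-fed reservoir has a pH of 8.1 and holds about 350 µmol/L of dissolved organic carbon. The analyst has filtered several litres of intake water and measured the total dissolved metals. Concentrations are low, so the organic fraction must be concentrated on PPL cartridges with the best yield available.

Most natural organic ligands carry a charge at pH 8, so they flow through PPL and take their metals along. Leaving the water unadjusted to protect its complexes therefore sends most of them to waste. Lowering the pH dissociates some complexes but captures around four times as much organic matter. The two effects multiply:

Metal yield ratio = carbon yield ratio × fold change in extract metal/carbon.

Copper per unit carbon roughly halves, giving 4 × 0.5, or double the yield. Cobalt per unit carbon holds steady, giving a fourfold gain. Chromium, scarcely retained otherwise, increases tens of times.

The analyst should therefore adjust the filtrate to pH 2 with trace-metal-grade HCl and load it slowly onto conditioned PPL, allowing a gram of sorbent per mmol of carbon or more. The cartridge is rinsed with 0.01 M HCl, dried and eluted with methanol.

These factors are established for few waters, so replicate intake samples should be extracted at both pH values, with blanks. For copper and nickel, the benefit is gone by mid-estuarine salinity. Questions about intact complexes also require a natural-pH extract.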